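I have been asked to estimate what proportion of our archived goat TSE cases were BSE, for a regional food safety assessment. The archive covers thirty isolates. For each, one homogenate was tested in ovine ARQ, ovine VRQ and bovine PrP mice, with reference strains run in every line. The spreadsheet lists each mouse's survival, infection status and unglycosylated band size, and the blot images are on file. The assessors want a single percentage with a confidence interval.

A quick tally of isolates giving 19K could greatly overstate BSE, since scrapie often gives that band in bovine PrP mice. Clearing isolates on a 21K brain could also miss real cases. My numerator needs proper calls first.

For each isolate and line, I will count individual 19K, 21K and mixed brains against that line's references. After removing negatives lost before day 100, I will multiply the fraction positive by a score for the positives' mean survival. That score is 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day bands, and 0.17 from day 600.

I will count an isolate as BSE-like when this efficiency is lower in VRQ than in both other lines and its bovine-mouse PrPSc is mostly diglycosylated. Exclusion requires both profile and blots to favour scrapie. Disagreement or universally poor transmission means inconclusive.

I will give the percentage and exact binomial interval with inconclusives counted each way. The rule has slender support, is sensitive to low titre and is untested on mixtures, so I will first check that it classifies our references correctly.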